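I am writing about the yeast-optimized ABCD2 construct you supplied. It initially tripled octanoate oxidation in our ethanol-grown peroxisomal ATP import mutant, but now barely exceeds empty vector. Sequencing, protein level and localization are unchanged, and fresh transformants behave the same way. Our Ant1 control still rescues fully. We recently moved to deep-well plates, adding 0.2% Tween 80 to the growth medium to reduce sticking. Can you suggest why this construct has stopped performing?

The Tween 80 is my first suspect. It supplies oleate, whose CoA ester is a good ABCD2 substrate and appears to compete with the ATP import responsible for your rescue. Ant1, a dedicated nucleotide carrier, works even on oleate, so its full rescue does not clear the medium. Poorer aeration in deep wells is the other candidate, as it could affect a weak rescue more than a strong one.

I would compare your original vessels and deep-well plates, each using ethanol medium with and without Tween, including empty vector and Ant1 throughout. Use Tween-free precultures, since washing will not remove stored lipid.

If the loss follows Tween, omit it and try low-binding plates. Avoid substituting Tween 20, which also supplies fatty acid. If it follows the plates, use about 0.5 mL per 2 mL well with a breathable seal and faster shaking, or return to your original vessels.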